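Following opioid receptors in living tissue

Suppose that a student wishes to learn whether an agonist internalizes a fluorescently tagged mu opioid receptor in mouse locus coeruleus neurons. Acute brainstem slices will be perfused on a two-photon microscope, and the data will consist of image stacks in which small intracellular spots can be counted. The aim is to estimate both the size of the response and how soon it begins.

Record a stack from every slice before applying agonist, and subtract its count from each later count in that slice. Experience with cultured cells encourages the assumption that unstimulated receptor is smoothly distributed, but tissue need not behave that way. The neurotensin receptor NTSR1-Venus occupies internal puncta in unstimulated mouse midbrain slices, where an endpoint image mixes old puncta with new.

For that receptor, the first thing to try is recovery in the antagonist SR48692 at 1 μM, removed at imaging. The agonist PD149163 at 10 μM still produces clear internalization, although superiority over ordinary recovery has not been demonstrated.

An opioid receptor requires its own antagonist, such as naloxone, and any residue could distort the onset being measured. A pilot should therefore decide. Recover slices from the same animals with and without antagonist, apply agonist to both sets, and score blind before and after, including untreated and antagonist-only controls. Use pretreatment if the response is reproducibly larger, or if the baseline falls while the response keeps its speed and size. With any other outcome, recover the slices without it.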